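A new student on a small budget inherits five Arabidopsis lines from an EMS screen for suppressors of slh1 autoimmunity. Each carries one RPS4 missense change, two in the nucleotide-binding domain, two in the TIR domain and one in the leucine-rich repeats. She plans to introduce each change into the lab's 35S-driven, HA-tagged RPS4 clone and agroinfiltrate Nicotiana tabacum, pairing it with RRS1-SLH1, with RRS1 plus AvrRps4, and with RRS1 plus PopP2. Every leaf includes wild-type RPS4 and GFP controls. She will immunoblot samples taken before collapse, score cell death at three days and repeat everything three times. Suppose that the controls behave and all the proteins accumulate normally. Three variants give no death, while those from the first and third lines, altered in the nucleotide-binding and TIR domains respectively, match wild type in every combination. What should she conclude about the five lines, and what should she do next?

The three inactive variants are the easier ones to interpret. Normal accumulation and working controls argue against instability or failed infiltration, so these substitutions impair RPS4 function and very probably explain suppression in their lines.

It is tempting to conclude that the other two changes are harmless passengers. EMS produces many mutations per line, and the real suppressor could lie elsewhere, including within RRS1-SLH1 itself. Yet chance missense changes in any one gene are uncommon, and finding them in a gene required for the selected phenotype makes coincidence a weak explanation. A defect specific to autoimmune signaling does not resolve the puzzle either, since both variants also work with RRS1-SLH1.

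The tobacco assay is good at detecting severe loss of function, but it reports on the original plant only if a partial defect remains limiting. Here RPS4 is driven by 35S from many T-DNA copies, and death at three days is an endpoint that saturates. The screen selected for improved growth at native expression, where a modest drop in activity could take the plant below the threshold for self-amplifying immunity. A weak allele could therefore rescue Arabidopsis and still kill tobacco. Matching immunoblots only show that mutant and wild type are equally overexpressed, and further repeats would reproduce the same ceiling. Diluting the bacteria might expose a defect, but another wild-type result would settle nothing.

She should conclude that three lines carry damaging RPS4 alleles, while the first and third remain unresolved and probably carry weaker ones. Before paying for mapping, she should cross each to one of the three inactive lines and, as a dominance control, to the slh1 parent, growing the F1 at the temperature that permits autoimmunity. Suppression in the first cross with stunting in the second would support RPS4 as the cause, whereas equal stunting in both would point elsewhere. Suppression in both would leave the test uninformative and call for cosegregation in the F2.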